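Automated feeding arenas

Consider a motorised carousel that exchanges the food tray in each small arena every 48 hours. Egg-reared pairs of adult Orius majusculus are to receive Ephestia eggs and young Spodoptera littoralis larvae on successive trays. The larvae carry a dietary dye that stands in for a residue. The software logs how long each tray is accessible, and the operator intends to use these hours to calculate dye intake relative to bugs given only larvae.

A tray log records access, however precise its clock. Adults coming off two days of eggs remove about one third as many larvae per larval period as adults kept on larvae. Equal hours therefore reduce removal far below half.

Calibrate the apparatus by counting. For two or three cycles, load equal surpluses of larvae into alternating, larva-only and predator-free arenas. Confirm that larva-only losses stand well above predator-free losses, then subtract the latter and calculate removal per living bug per larval period. Let R be the alternating rate divided by the larva-only rate. A provisional formula, still awaiting validation as a measure of dose, is:

Relative intake ≈ R × fraction of time larvae are accessible.

With R near 0.3, equal hours give about 15%.

Reserve larva-only arenas for worst-case exposure. Also programme eggs alternating with empty trays, half starting on each. If those bugs survive and perform as well as bugs receiving larvae between egg meals, the larvae supply no detectable benefit. Unless R proves close to 1, weight the logged hours by R before estimating intake.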